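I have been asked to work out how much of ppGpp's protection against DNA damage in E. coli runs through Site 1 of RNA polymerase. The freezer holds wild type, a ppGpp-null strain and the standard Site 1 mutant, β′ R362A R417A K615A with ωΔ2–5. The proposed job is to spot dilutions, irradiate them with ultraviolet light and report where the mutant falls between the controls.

That comparison only works if the mutant has lost binding, so what does this allele remove? It came from low-resolution structures and mainly takes away phosphate contacts. Most of the guanine pocket remains, and a mild phenotype could make a dominant route look minor. Residual binding is plausible, but I would have to measure it.

I will build β′ K615A I619A D622A Q623A, leaving ω intact. That removes packing against guanine (I619), recognition of its pairing edge (D622 and Q623) and a backbone contact (K615).

Before interpreting plates, I will titrate purified wild-type and mutant elongation complexes against 0.1 µM radiolabeled ppGpp, spot onto nitrocellulose and fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration. Wild type should bind, while the pocket mutant should be too weak to fit.

Then I will compare survival across doses, expecting the pocket mutant to approach the null. Because this polymerase itself pauses less, I also need the mutation in the ppGpp-null background, where it should add no sensitivity at doses leaving countable survivors.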